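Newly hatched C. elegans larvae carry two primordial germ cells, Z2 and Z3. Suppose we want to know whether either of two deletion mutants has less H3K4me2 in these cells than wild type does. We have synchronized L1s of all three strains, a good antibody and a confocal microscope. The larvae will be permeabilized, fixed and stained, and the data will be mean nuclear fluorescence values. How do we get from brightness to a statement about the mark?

Antibody must enter a larva before it can bind. As a simple model, germ cell fluorescence is G = k × A × g, where k is a detection constant, A is antibody access and g is the amount of mark. Comparing G between strains compares g only if A is similar.

Access depends on how far digestion has progressed, and strains progress at different speeds. Some need 7 minutes of pronase and others 15–30, for reasons that are unknown and cannot be read from genotype. Equal times can therefore give unequal A, which mimics unequal g. A long time for everyone risks disintegrating the fast strains. It follows that we must hold progress constant and let time vary:

1. Pilot each strain. Use water-washed pellets of similar volume, about 5 µL and never above 40 µL.
2. Apply 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose) for exactly 2 minutes. Add 800 µL egg buffer, centrifuge at 16,000 × g for 1 minute, and give five egg buffer washes.
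3. Add 100 µL pronase E (15 mg/mL in egg buffer) at room temperature, with a few passes through a 25-gauge needle every minute.
4. Sample 1–2 µL per tube every few minutes. The first rise in fragments and single cells, seen as dust at 100×, marks comparable progress.
5. At that moment, quench that tube with 900 µL L-15 containing fetal bovine serum and write down the time. Centrifuge at 1,300 × g for 3 minutes, wash twice in the same medium, fix and stain.

The nearest somatic nucleus in the same slice has roughly the same access, so its signal is S = k × A × s, and G/S ≈ g/s. Average this ratio per worm. It compares g provided that genotype leaves s unchanged.

Division cannot help when A is near zero, which is why step 4 matters most. Require somatic staining, and count an unstained strain that stayed whole for 30 minutes as a technical failure. The timings are informal observations, so also check whether G/S drifts with digestion time among replicates of one strain.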